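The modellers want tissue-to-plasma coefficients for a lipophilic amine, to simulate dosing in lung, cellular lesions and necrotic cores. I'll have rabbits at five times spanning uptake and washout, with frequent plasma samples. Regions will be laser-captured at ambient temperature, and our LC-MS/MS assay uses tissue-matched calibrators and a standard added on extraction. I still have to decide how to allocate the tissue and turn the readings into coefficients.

The obvious danger is mistaking slow entry for low partitioning, but sampling through uptake and washout should separate those. Less obviously, I'm feeding a model measurements that are calibrated only from the middle of their preparation onward. If a steady fraction goes missing earlier, the curve keeps its shape and the fit looks excellent, while the scale parameter absorbs the error.

That parameter is my tissue-to-plasma coefficient. Captured samples can read low by a different factor in each tissue, probably because drug degrades or stays bound, and my spikes wouldn't show it. Lesions could drop below lung when they truly lie above it, and the simulations would call for more drug than necessary. I can't know the factors for this compound without measuring them.

At every time point, then, each rabbit will supply both sections and conventional homogenates of lung and trimmed cellular lesions. I'll fit both sample types together using dC/dt = k × (R × Cplasma − C), where C is tissue concentration, k the equilibration rate constant and R the coefficient I want. Homogenates will be predicted as C and captured samples as f × C, with a separate recovery factor f for each tissue.

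Cores will have no homogenate, so I'll assume the cellular lesion factor, say so, and see whether other plausible values change the dose. Before handing over the coefficients, I'll plot both sample types against time after correction, since any systematic gap left would suggest that a constant f isn't adequate.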